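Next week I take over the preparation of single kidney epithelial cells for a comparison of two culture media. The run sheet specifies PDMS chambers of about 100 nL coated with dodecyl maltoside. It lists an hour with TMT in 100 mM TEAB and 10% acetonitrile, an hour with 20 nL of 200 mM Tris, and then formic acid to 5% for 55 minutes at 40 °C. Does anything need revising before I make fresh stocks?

The acid step makes me pause, since TEAB is a bicarbonate buffer and acid can drive carbon dioxide out of it. I also remember that TMT preparations in PDMS can end with bubbles and darkened channels. With only one cell per chamber, I wouldn't want gas moving the liquid around.

But that trouble arises when hydroxylamine is the quencher and formic acid follows it into the chip. This sheet has no hydroxylamine anywhere. Its quencher is already Tris, which works with 100 mM TEAB and 5% formic acid in chambers of this size without the bubbling or darkening. Replacing the buffer or weakening the acid would mean abandoning working conditions for no reason.

The timing is right as well. Tris goes in after the peptides have been labeled, and it has a whole hour to react with the remaining TMT, which makes allowance for slow mixing. The coating and the final warm hold also belong to the working recipe. I'll make up the same stocks and run the sheet as written.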